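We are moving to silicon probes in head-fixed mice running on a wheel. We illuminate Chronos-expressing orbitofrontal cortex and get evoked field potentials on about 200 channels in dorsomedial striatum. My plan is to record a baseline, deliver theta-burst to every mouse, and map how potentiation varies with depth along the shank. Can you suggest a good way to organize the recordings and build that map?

Establish that your induction changes anything before you map it. Theta-burst carries over from slices to certain awake preparations, but in this pathway both it and 5 Hz are likely to leave responses about where controls sit. Your map could show nothing but drift. Sustained 60 Hz, by contrast, should depress responses strongly. These expectations rest on sparse evidence, and other labs' outcomes vary, so confirm them under head fixation.

Run separate groups with theta-burst, 15 minutes of 5 Hz, five minutes of 60 Hz, and time-matched test pulses only. Collect 30 minutes of test responses on each side of induction. On channels responsive at baseline, measure peak-to-peak amplitude within 100 ms of the light and normalize each minute to the baseline mean.

Reduce the channels to one average per mouse, since 200 correlated sites can make negligible shifts significant. Report stimulated change minus control change with a confidence interval. Check evoked spikes and log wheel speed, which 60 Hz may alter. Then map depth for a protocol that clearly separates from controls.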